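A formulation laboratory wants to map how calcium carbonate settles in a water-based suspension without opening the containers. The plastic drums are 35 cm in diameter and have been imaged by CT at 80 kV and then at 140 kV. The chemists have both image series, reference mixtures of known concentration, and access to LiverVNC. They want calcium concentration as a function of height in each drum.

The obvious route is to enter calcium's ratio and accept the defaults, but the software then resizes that ratio as though it belonged to iodine.

To see the consequence, let concentration c add H = kc to the high-energy image and L = R_true × kc to the low-energy image. Water contributes about zero to both, so:

L − H = (R_true − 1)kc

Decomposition effectively divides this difference by (R_effective − 1), giving:

calculated/true ≈ (R_true − 1)/(R_effective − 1)

In sequential scans, ratios can increase with diameter, iodine's more than calcium's. The denominator becomes too large, leaving mineral unsubtracted and concentrations roughly 20% low. Split-filter ratios can decrease instead, taking the denominator near or through zero and saturating the image in either direction.

We therefore need R_effective = R_true. Disable the iodine beam-hardening correction and enter the slope of L against H for references inside a full-sized drum. Match the basis materials to the liquid, then calibrate enhancement against concentration.

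The software's internal behaviour is inferred, so measure the trend with a second diameter and confirm that subtracted references match a calcium-free blank.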